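Mice with two copies of one engineered Atf4 allele have small eyes and low weight before anyone deletes the gene. The DNA inserted to permit deletion has already spoiled its splicing. Use these animals as controls, and removing the gene appears to have no consequences.

Cell biologists can be caught out by a fluorescent tag. Meant as a harmless comparison for a toxic protein, it can itself kill cells that handle proteins badly, disguising how fragile they are. The mechanisms differ, but each control has already gone some way towards the result being sought.

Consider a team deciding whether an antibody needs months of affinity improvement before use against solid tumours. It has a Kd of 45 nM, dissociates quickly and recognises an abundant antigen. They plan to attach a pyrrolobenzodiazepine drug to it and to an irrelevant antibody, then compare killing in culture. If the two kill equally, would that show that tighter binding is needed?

The irrelevant conjugate corresponds to the undeleted mouse and the tag. It kills without any target, probably because cells drink it in or meet loose drug, and can do so at concentrations where a modest binder has hardly attached. A tie would therefore understate what targeting can achieve, and might launch months of counterproductive work.

A conjugate that ties in culture can still be the best in animals, where tight binders tend to be caught beside blood vessels and removed sooner. No ideal affinity is established, so the team should test what it has. If the conjugate binds specifically and enters cells, it should go into tumour-bearing mice beside the control and any tighter binder available. Matched doses should fall threefold until differences emerge, with blood levels followed for at least three weeks and regrowth for six to seven.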